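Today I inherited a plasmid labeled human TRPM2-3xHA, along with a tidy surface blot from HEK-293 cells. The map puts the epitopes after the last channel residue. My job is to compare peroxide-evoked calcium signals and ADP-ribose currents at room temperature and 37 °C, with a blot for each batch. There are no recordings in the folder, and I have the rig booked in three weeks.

That blot cannot tell me whether the channel opens. With three HAs on its tail, human TRPM2 reaches the membrane yet loses nearly all its H2O2 response and much of its ADP-ribose current. I would be measuring the temperature dependence of a damaged protein.

This week goes to mutagenesis, then. I need one HA and an immediate stop, confirmed by sequencing, which should largely repair it. Support for that repair is modest, so my first session will check calcium signals and currents beside untagged TRPM2 and mock cells. Temperature comes afterward.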